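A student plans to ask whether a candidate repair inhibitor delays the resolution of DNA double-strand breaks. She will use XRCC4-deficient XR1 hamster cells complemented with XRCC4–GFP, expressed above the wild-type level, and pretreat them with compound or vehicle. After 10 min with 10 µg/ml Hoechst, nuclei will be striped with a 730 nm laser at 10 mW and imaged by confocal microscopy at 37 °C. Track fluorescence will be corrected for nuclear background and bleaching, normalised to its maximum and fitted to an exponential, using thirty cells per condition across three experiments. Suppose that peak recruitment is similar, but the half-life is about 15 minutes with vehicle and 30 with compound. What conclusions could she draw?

Let's follow the signal from the laser onwards. Two-photon excitation of Hoechst makes breaks along the stripe, together with other lesions. XRCC4–GFP arrives from the nuclear pool, exchanges on and off, and drains back as its binding sites disappear. After correcting for background and bleaching, we are measuring net occupancy of the track.

Could excess XRCC4 distort that? It might shift the absolute rate, but XRCC4 needs Ku-bound ends and ligase IV to do its job, so surplus protein should mostly add to the diffuse pool that we subtract. Both groups also use the same line. To manufacture a twofold difference, expression would have to differ substantially between groups or interact specifically with the compound. Neither is especially likely, though we shouldn't quote 15 minutes as the repair rate of normal cells.

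Could something else stay behind in the stripe? Illuminated Hoechst can form a green-emitting product, and a persistent signal would lengthen a fit forced to zero. However, it would have to be a large share of the track and differ with treatment. With the same dye and laser dose, and similar peaks, that is unlikely. Those peaks also argue against the compound simply increasing the initial damage.

Finally, what does departure mean? XRCC4 normally leaves as ends are joined, but a compound could hold it on chromatin after ligation, and breaks handed to another pathway drop out of our signal while still open. Slower joining is the natural explanation, but occupancy alone cannot separate these.

We can therefore conclude that the compound leaves peak recruitment intact and roughly doubles the persistence of XRCC4 at damage, which supports delayed resolution of breaks by non-homologous end joining. It doesn't identify the target or the blocked step. A neutral comet or pulsed-field gel time course after irradiation would confirm that the breaks themselves persist.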